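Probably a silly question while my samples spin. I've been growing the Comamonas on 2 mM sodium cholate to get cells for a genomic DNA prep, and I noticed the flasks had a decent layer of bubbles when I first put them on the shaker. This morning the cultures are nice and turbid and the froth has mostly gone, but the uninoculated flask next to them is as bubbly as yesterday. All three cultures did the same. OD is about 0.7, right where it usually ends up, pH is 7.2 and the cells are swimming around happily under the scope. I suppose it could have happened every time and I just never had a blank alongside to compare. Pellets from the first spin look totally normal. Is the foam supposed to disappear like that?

Yes, that's what you'd expect. Cholate is a detergent, so fresh medium froths on the shaker, and as your Comamonas consumes it the foam goes too. The blank stays bubbly because its cholate is still there. With the usual OD, a normal pH and motile cells in all three flasks, it has very likely happened every time.

Carry on with the DNA prep. In future, the collapsing foam makes a handy rough sign that most of the cholate has been broken down.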